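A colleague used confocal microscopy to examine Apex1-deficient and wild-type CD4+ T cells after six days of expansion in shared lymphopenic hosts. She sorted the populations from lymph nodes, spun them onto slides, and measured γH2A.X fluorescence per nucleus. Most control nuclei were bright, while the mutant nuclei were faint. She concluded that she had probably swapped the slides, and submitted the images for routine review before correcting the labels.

Leave the labels as they are, because brighter wild-type nuclei are the expected result. Genotype leftover cells if their identity is in doubt.

Relabeling assumes that γH2A.X counts lesions. Under a microscope, as in a cytometer, it reports signaling from breaks and replication forks, which is plentiful in healthy expanding T cells. Without Apex1, abasic sites tend to remain uncut, division slows and more cells die. Faint nuclei can therefore contain badly damaged DNA.

Image naive and activated wild-type references at identical settings. Calculate mutant over control nuclear intensity for each host, anticipating a ratio under one. Repeat with cells sorted by division dye and matched for DNA content, to see how much of the gap reflects cycling. Around day five, assay sorted cells for abasic sites with an aldehyde-reactive probe, and stain companion slides for cleaved caspase-3. Both should be higher in the mutant.

This pattern rests on limited evidence and has not appeared in every laboratory, so confirm it in a fresh preparation with coded slides.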